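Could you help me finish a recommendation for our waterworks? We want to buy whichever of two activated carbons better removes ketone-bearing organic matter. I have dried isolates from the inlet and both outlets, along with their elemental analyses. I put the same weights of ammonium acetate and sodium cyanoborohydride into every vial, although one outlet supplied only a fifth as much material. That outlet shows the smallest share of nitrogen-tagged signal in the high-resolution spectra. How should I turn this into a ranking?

Hold the ranking for now. Your smallest sample received about five times as much reagent per milligram, and such an overdose can roughly halve the tagged signal in natural organic matter. That carbon could look better simply because its sample labeled badly. Support for this effect is still slim, so test it on your isolates.

First, work out each vial's actual equivalents by dividing reagent millimoles by oxygen millimoles, which are sample milligrams times oxygen mass fraction over 16.

Next, collect enough material to react equal 2 mg portions of each isolate at 2/0.4, 10/2 and 50/10 equivalents of ammonium/hydride for 48 hours. Include replicate untreated controls, and do the acid workup in a hood because of hydrogen cyanide. Take each isolate's results from the dose where its extracted nitrogen and nitrogen-containing signal are both highest. If labeling remains weak, give all three a week at those doses, accepting poorer carbon recovery.

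Finally, compare the outlets alongside their total organic carbon removal. Treat the ranking as approximate, because these estimates are lower bounds and aldehydes also respond.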